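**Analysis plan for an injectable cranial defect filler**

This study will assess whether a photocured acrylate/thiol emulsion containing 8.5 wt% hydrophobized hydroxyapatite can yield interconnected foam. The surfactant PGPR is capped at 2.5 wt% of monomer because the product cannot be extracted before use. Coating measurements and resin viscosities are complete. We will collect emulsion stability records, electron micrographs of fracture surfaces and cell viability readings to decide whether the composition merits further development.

Pore openness in micrographs of particle-stabilized, low-surfactant foams can reflect when the surfactant entered as well as how much was used. Initial addition can prevent stable emulsification, and addition after all the water can leave walls intact. Testing only those routes could therefore wrongly eliminate a usable composition.

Our primary analysis will use batches in which two of three water portions are incorporated first. PGPR, diluted in an equal mass of the formulation's thiol, will go in next, followed by the remaining water. All batches will be emulsified on a slow reciprocating shaker, since centrifugal mixing may fail when particles are present.

Findings elsewhere are mixed, and the qualitative support for this sequence comes from redox curing. We will therefore verify it against initial and final addition at identical doses.

For each independent batch, we will report phase separation, pore diameter and the fraction of pores showing windows. Stability alone will not count as success. We will advance the most open preparation that cells tolerate without extraction.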